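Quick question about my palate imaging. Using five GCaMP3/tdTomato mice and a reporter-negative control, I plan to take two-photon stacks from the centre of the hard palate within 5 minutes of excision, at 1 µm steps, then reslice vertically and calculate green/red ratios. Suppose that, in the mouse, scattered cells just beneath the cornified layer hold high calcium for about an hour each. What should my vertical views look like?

I'll set the lifetime of the signal against the delay first. If each cell stays high for about 60 minutes, only about 8% of those bright at excision would finish within five minutes. A stack of roughly 100 planes at one or two seconds each adds two or three minutes, so nearly 90% should still be in their high phase. Each cell is crossed in seconds, so reslicing should preserve its shape.

Could excision create bright cells? Cutting lets calcium in and releases ATP, but the resulting waves typically travel tens to a few hundred micrometres and fade over seconds to minutes. The centre of a mouse palate is roughly a millimetre from the side cuts. Injury would have to reach several times farther, or come up from the underside while sparing the basal cells, to mimic this pattern. I would expect it mainly to produce contiguous bright patches at the edges.

Could losing the blood supply erase the pattern? Dissolved oxygen can fall quickly, but this thin epithelium has no vessels of its own and can draw on glycolysis, which should sustain calcium gradients for tens of minutes or longer. Severe ATP depletion would raise calcium broadly, and strong acidification would dim GCaMP3, but neither is likely to dominate within ten minutes.

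So I expect your vertical views to show scattered, flattened cells with a high green/red ratio immediately beneath the cornified layer, much as they were in the mouse. They should look like short green dashes following the contour of the rugae, separated by low-ratio neighbours and lying above mostly low-ratio deeper layers. Axial blur will thicken them slightly, and your reporter-negative control will show how much surface glow is keratin autofluorescence. The stacks will show where these cells sit, though a single stack cannot show their hour-long duration.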